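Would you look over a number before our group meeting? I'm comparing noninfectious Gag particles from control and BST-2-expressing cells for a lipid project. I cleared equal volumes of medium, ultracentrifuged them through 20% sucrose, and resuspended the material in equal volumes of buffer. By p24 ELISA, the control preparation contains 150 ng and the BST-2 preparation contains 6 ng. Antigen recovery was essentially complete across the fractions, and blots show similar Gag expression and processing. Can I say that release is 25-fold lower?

Yes, divide 150 by 6 and report 25-fold.

I would hesitate if those readings came straight from cleared medium. There, free capsid protein can make up most of what remains once BST-2 has tethered the particles, and an effect as large as yours might appear to be only five- to eightfold. Such a ratio is best regarded as a likely minimum. Reports on this are mixed, so if you ever switch to assaying medium directly, first compare the proportion that pellets under each condition.

Your samples have already passed through sucrose, which leaves soluble antigen behind. Your recovery figures also argue against a lost pellet, and the blots address expression and processing. You need neither another spin nor an upward adjustment.

Calculate the ratio for each independent preparation, normalize to cellular Gag as usual, and show the spread. On the slide, write, "BST-2 reduced pelletable p24 release 25-fold," and mention the cushion. If someone asks about particle numbers, the same figure applies provided that both kinds of particle carry similar amounts of Gag.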